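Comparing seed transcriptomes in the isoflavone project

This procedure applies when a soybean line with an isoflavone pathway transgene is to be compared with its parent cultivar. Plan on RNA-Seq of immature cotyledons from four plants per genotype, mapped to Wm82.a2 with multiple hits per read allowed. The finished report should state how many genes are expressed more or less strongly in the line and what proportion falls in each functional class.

1. Match the filtered hits to nuclear and organellar rRNA by sequence, checking uncertain cases manually. Expression filters let through ribosomal DNA that is annotated as genes, and it can amount to a quarter to a third of the models lower in the line.

2. Record each direction's total before and after subtracting these models. A single total would present them as regulated mRNAs.

3. Leave ribosomal protein genes in, as a separate class. Their transcripts are genuine mRNAs and can shift the other way.

4. When rDNA turns up, plot each library's rRNA fraction (rRNA-matching reads over total reads, each counted once) by genotype and extraction batch, and examine outliers. Variation by batch within a genotype implicates handling. To interpret a split by genotype, assay new RNA prepared side by side without poly(A) selection or rRNA depletion.

5. For unequal fractions, start by excluding the rDNA models and redoing normalization and testing. This clears them from the results, with no established benefit to other genes.

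6. Put both sets of totals in the report, and compute class proportions from the non-rDNA set.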